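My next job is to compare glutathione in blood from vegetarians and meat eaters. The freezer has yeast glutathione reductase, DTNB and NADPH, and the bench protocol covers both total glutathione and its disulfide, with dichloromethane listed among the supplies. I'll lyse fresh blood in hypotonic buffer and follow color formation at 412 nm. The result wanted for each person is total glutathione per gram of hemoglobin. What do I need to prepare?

I would worry about dichloromethane if I were measuring the disulfide separately. That requires blocking reduced glutathione with N-ethylmaleimide and removing the excess, and dichloromethane extraction can halve the subsequent cycling rate where octanol preserves it.

But I'm after total glutathione, which I can measure in untreated hemolysate. I need no blocker, acid or extraction, so that loss cannot arise. I'll dilute the lysate into the linear range, subtract the blank rate, read it against ordinary glutathione standards, and divide by hemoglobin. I'll run the usual assay.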